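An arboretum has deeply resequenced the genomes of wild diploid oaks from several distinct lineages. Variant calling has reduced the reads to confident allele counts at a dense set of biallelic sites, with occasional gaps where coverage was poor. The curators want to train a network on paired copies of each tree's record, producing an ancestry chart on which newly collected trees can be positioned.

The natural first attempt is to imitate coverage gaps by masking sites. Yet gaps come from sequencing, while differences between related trees come from inheritance. Substituting one inherited allele moves a count by one and leaves no flag, whether a sequencer or an array reads it.

Build that step into the copies. With probability f, change genotype g from 0 or 2 to 1, or from 1 to either extreme equally. The expected new counts are f, 1 and 2 − f, giving

E[g′ − 1 | g] = (1 − f)(g − 1).

Average differences between lineages thus shrink but keep their direction, while no single call remains trustworthy. Draw f afresh for every copy, uniformly from 0 to 0.99, then mask at a separately drawn rate. Train copies to match, using other oaks as negatives.

Omitting flips can multiply held-out classification error about fourfold, and extra masking does not compensate. That flips work by spoiling individual fingerprints is plausible but untested, so verify the benefit by assigning withheld trees after training with and without them.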